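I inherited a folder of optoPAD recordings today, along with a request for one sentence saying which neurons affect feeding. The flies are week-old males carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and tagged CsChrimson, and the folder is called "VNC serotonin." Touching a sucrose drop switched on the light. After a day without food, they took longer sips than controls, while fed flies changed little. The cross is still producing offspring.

I can't take the anatomy from the folder name. Beyond the ventral nerve cord (VNC), this combination can leave a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons labeled. Position suggests, without proving, that the SEL cells respond to sugar, so they might explain these sips.

I'll stain several offspring of the tested genotype for the tag and serotonin, then count both clusters. My provisional sentence is: "Joint activation of VNC, SEL and PLP serotonergic neurons lengthened sips in starved males." Naming the VNC alone must wait until the effect holds in flies with confirmed absence of brain expression.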